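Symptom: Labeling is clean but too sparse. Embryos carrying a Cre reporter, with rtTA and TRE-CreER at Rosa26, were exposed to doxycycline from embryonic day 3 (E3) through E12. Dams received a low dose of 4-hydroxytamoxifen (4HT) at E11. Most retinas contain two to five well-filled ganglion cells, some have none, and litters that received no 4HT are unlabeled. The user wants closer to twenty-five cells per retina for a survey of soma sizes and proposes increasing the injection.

Action: Increase the 4HT as proposed. Extra 4HT fails when doxycycline begins after about E5, by which time the unused Tet promoter may have lost inducibility. These dams started at E3, and most retinas are labeled, so that concern does not apply. Keep doxycycline unchanged and raise the E11 dose in roughly twofold steps within approved limits, using several litters per step. Retain the controls without 4HT, and choose the dose that most often gives well-separated cells near the target count. Some blank retinas are normal with sparse labeling.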